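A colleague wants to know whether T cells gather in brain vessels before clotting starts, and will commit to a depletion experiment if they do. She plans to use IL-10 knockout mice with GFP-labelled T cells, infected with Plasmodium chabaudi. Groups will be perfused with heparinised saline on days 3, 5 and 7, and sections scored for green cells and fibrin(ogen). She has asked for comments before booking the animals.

The weak point is the clotting date. Infected IL-10 knockouts already carry mobile, transient coagula in the superficial cortex on day 3. These are visible in the living mouse, whereas perfused sections at that stage give too little signal to interpret. Her design could put T cells first merely because it recognises clotting late, and the depletion experiment would then rest on a false order.

The tempting amendment is to fix the brains by immersion. However, nobody has established that perfusion is responsible for the gap, and rare passing coagula may escape sections of either kind. I recommend these changes instead.

1. She should determine onset by two-photon imaging in live mice, adding days 1 and 2 and including uninfected reporters throughout. This matters more than anything else here.

2. Because the cells carry GFP, she should use Alexa 647 fibrinogen and omit Evans blue, which overlaps with that dye. The dose is 100 µL at 1.5 mg/mL intravenously, given at both 48 and 24 hours before imaging.

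3. To be safe, the imaged animals should receive no heparin beforehand.

4. With each mouse anaesthetised and its skull surgically thinned, she should take stacks in 4–6 fields and film for 15–45 minutes.

5. Someone unaware of infection status should count adherent T cells, moving coagula and fixed thrombi, watching also for unlabelled blockages. Each onset is the first day above the uninfected level.

6. She should describe the aggregates as fibrin(ogen), since the label cannot separate the two forms, and confine the ordering to the 50–200 µm imaged. Her day 7 sections remain useful for mapping established thrombi at greater depth.

My advice is to book the imaging cohort now, and commit to depletion if T cells still come first in the recordings.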